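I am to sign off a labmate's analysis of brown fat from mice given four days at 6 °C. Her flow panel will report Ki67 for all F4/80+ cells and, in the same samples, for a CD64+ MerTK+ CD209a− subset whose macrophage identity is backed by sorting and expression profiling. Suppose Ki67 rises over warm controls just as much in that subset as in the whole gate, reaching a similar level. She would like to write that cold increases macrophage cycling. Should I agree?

I would object if F4/80 were her only identity marker. In young adult male C57BL/6J brown fat at this time point, immune proliferation transcripts lie mostly in dendritic cells, and the monocyte-derived ones express the F4/80 gene. But she measures Ki67 directly in well-defined macrophages. If other cells were inflating the pooled figure, that subset would label much less, and here it would match. Her reading is therefore fair. I'll have her plot the subset's Ki67+ fraction for warm and cold mice, state the gate, and keep the sentence about macrophage cycling.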